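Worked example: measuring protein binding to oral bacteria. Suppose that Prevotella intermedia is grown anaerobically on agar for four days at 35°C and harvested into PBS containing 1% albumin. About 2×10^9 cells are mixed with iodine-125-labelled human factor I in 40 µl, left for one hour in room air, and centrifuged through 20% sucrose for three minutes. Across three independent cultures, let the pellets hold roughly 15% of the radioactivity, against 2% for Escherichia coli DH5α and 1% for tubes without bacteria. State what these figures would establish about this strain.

Let's start by subtracting the tubes without bacteria. We have about 14% of the label travelling with Prevotella and 1% with E. coli, so little protein sediments by itself, and simply having a bacterial pellet adds little more.

Could Prevotella be dragging liquid down with it? To explain 14% of a 40 µl mixture, we would need nearly 6 µl of undiluted incubation fluid to pass through the sucrose. The entire pellet is probably only a few microlitres, as a rough estimate, and the cushion strips away most surrounding fluid. The E. coli result also shows how small this carryover ordinarily is, so trapping is a poor explanation.

Next we have an obligate anaerobe sitting in air for an hour. Might oxygen damage uncover binding sites that are normally hidden? For that to change our conclusion, it would have to create nearly all the binding we see. Oxygen chiefly disrupts sensitive metabolic enzymes and stops growth, and neither effect implies rapid remodelling of the outer membrane. P. intermedia also tolerates brief handling in air reasonably well. Its surface was assembled during anaerobic growth, and attachment to that surface needs no active metabolism. Even some loss of viability would therefore give us little reason to suspect an artefact of this size.

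We can conclude that this strain, grown under these conditions, reproducibly binds purified human factor I, well above both E. coli DH5α and the assay background. Binding persists in a large excess of albumin and requires no added serum protein, such as factor H or C3b, as a bridge. The figures do not yet give us an affinity, identify a receptor or show that the bound enzyme is active, but they do establish factor I capture by this strain.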